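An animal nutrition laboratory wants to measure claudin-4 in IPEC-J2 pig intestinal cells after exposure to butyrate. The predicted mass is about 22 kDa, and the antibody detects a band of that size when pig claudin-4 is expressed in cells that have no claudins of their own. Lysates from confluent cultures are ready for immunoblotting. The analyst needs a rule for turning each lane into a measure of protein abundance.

The rule follows from how a band forms. An antibody marks its epitope wherever the particle carrying it has migrated. If SDS separates all subunits, that particle is a monomer of mass m. Epithelial claudins associate, however, and if n similarly sized subunits stay together, the apparent mass is M ≈ n × m. Human claudin-23, for instance, can appear near 130 kDa in colonic cells despite running at 32 kDa after transfection.

The transfected lane supplies m but cannot supply the native n. Many claudins run as monomers, and the thin claudin-23 evidence does not predict pig claudin-4. Since M is unknown, probe an intact membrane covering approximately 15 to 250 kDa.

Identity must then come from something independent of n. Depleting the protein reduces the species containing it, so compare two independent knockdowns with a non-silencing control at equal confluence and differentiation, and confirm reduced junctional staining. Abundance is the summed, background-subtracted intensity of the responsive bands divided by the loading signal.

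Finally, M/m only roughly estimates n, because other claudins may contribute and membrane proteins often migrate anomalously.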